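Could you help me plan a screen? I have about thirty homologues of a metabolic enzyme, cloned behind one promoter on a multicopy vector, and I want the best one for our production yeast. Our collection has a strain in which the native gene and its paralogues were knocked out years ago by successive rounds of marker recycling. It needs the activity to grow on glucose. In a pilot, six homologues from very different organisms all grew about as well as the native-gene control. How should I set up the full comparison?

Start by finding out whether your positive control grows anything like the wild type. An old knockout can carry an unrelated defect that caps growth. Any enzyme good enough to reach the cap then looks as good as the native one, even if their activities differ many times over. Your pilot could be showing exactly that.

1. Look up how the markers were recycled. Repeated Cre-loxP can rearrange chromosomes, which confirming the deletions won't rule out. If that was the method and editing is routine for you, begin a replacement now.

2. Grow the wild-type parent, the knockout with empty vector, and the knockout with the native gene in the same assay medium. Take each growth rate, µ, as the slope of ln(OD) against time during exponential growth.

3. Calculate recovery = µ(native rescue)/µ(wild type). There is no fixed cutoff, because plasmid burden and expression also matter. Roughly a third, with unrelated enzymes tied, is suspicious. Roughly two thirds or more, with strong and weak enzymes clearly separated, suggests a host you can keep.

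4. If the host is suspect, make only the necessary deletions with Cas9 in a healthy parent, ideally your production yeast. Remove the main gene last, maintain the cells on a medium where they don't need it, and cure the guide plasmids. Repairing one likely fault in the old strain may leave the real limit in place.

5. Repeat the three controls, then test all thirty genes. Don't preselect in a capped strain, where the order may be noise. If rates still bunch, assay extracts to learn whether the enzymes are alike or growth is insensitive to them.

6. Measure product and by-products before deciding, since a slower grower may give the better yield.

The evidence behind this advice is limited, and slow rescue doesn't prove a rearrangement. Running the same plasmids in both hosts will show whether rebuilding helped. Recheck your finalists if production will use a low copy number.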